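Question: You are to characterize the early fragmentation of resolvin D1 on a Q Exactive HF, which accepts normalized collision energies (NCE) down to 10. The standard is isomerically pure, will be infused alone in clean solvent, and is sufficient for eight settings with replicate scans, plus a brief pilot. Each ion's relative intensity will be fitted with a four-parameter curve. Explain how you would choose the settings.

Model answer: Co-isolated isomers are the usual concern with mediators, but a pure standard infused alone removes it.

The interest in early events matters more, because it draws measurements toward one extreme of an adjustable range. Equipment may respond little or not at all there, so that nominally different conditions turn out to be replicates.

Crowding settings at 10, 12, 14 and 16 could thus spend half the allowance on a single spectrum. The curve would seem better supported than it was, since four parameters need more than four distinct energies and an entire plateau counts as one.

On this instrument, mediator spectra often barely change until about NCE 18, perhaps because the applied energy cannot fall below some minimum. I would therefore use the pilot for replicates at 10, 18 and 20. A difference between 10 and 18 would justify lower points, while agreement among all three would send me higher to find the edge. If change begins just after 18, I would choose 10, 18, 20, 22, 24, 27, 32 and 40. This records the plateau's interior once and samples closely where the response starts. I would omit 10 from the fits and make predictions only above the edge.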